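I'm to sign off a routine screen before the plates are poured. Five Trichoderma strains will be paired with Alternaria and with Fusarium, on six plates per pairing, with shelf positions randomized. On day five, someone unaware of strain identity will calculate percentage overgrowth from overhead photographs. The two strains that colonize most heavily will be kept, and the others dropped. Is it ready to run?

The layout is sound, but the decision concerns how much fungus is present, and the data describe only its uppermost face. Whenever material can accumulate in depth, its visible extent can understate it, and by different amounts in different samples. Blinding and replication won't recover what never reached the camera.

On these plates, a dense Trichoderma mat would score the same as a sparse one of equal area. The host matters too, since a strain can climb over Alternaria yet first enter Fusarium from below, along the agar. We could discard our heaviest colonizer. I can't tell in advance which strain would be shortchanged, and there is no general correction factor.

I'll approve it once DNA copies replace coverage as the main endpoint. After the photographs, we'll harvest everything within each pathogen outline, from the overlying Trichoderma to the layer touching the agar. We'll weigh, freeze and homogenize each harvest separately, and extract a weighed sample. Absolute qPCR needs Trichoderma-specific primers, a target with equal copy number across strains, and tenfold standards giving about 90–110% efficiency. We'll note sporulation, because spores add DNA, and rank the strains within each host by log10 copies per whole colony.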